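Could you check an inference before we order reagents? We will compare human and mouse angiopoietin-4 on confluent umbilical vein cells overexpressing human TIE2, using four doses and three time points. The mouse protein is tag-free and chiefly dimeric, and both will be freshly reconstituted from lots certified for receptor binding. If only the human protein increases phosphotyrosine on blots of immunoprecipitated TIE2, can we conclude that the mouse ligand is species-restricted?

Most people would first ask whether the mouse protein had spoiled, but fresh material certified for binding makes that unlikely. I am more concerned that you will extract all the receptor together when only some may react. A change in a minority looks small once it is spread over the whole population. Melon sprouts offer an example: salt can raise a compound mainly in those that develop early, and pooling them with the latecomers blurs the increase.

Your reacting minority would be TIE2 at cell-cell contacts. Mouse angiopoietin-4 can activate it there while appearing weak or inactive by blot. Low oligomerization and dilution by the remaining receptor are the probable reasons, though neither is proven. You could therefore mistake a difference in strength for an inability to signal, and extra doses and times may not help, since every lane holds the same mixture.

Before claiming restriction, stimulate confluent coverslips for an hour, titrating from a few hundred ng/mL, with vehicle, angiopoietin-1 and angiopoietin-2 alongside. Stain for total TIE2 and phospho-Tyr992. Have a blinded colleague outline several hundred junctions per condition, then calculate the background-subtracted phospho-to-total ratio. Use at least three independent experiments as your replicates. If the mouse ligand reliably exceeds vehicle, report weak, junction-localized agonism. If it doesn't, and the controls behave, report it as inactive for that cell system, lot and dose range.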